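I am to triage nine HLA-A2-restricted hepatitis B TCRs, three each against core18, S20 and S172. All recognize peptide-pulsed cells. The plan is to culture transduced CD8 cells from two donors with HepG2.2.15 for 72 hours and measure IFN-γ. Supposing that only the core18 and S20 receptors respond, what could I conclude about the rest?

Every negative would come from one target. A response needs both a capable receptor and enough for it to detect, so silence can't tell me which was lacking. Pulsing bypasses processing, and my six responders would vouch only for their own epitopes. I could discard the whole S172 group for a shortcoming of the line.

In fact, S172 TCRs can miss HepG2.2.15 yet recognize other envelope-expressing cells. The evidence is thin, but low antigen plus modest avidity may explain it, perhaps along with cell background.

So I couldn't reject them, and should vary both antigen level and background from the start. I'll add high-envelope HepG2-SML and S-transfected, HLA-A2-expressing HeLa, with antigen-negative counterparts of both backgrounds. I'll drop a receptor for nonrecognition only if it fails on a target that another TCR against the same epitope recognizes specifically.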